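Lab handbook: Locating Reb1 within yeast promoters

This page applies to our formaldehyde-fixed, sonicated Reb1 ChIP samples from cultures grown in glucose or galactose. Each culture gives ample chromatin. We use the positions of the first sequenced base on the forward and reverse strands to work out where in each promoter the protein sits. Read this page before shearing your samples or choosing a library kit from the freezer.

1. Sonicate to consistently short fragments, because those breakpoints set the resolution.
2. Leave the Tn5 kit in the freezer. On-bead tagmentation mixes forward and reverse 5′ ends across the site and can favor longer fragments, blurring positions.
3. Elute, reverse crosslinks, purify, end-repair, A-tail, ligate adapters and index. Ligation preserves the ends that flank Reb1.
4. Remove adapter dimers but retain short inserts, since they locate sites best.
5. Confirm forward-left and reverse-right lobes at isolated motifs, because the site estimate, (forward mode + reverse mode)/2, depends on that separation.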